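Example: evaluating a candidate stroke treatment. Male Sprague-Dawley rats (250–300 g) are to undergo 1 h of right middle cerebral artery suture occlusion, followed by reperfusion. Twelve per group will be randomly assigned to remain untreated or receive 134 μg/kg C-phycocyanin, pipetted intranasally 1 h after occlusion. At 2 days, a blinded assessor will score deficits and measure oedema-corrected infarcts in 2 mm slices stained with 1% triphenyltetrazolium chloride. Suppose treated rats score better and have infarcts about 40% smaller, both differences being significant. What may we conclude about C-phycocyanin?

I'll start by following the dose, which is about 34 to 40 μg of protein per rat. Some will stay on the nasal mucosa, some will be swallowed, and a little may reach the blood or brain, intact or as fragments carrying the chromophore. Those losses leave the site of action open, but they cannot create a benefit. Nor could so little blue pigment plausibly disguise pale infarct as red tissue two days later.

Next I wonder about the dosing procedure, since the controls receive nothing. Liquid in the nose or extra anaesthesia could alter blood gases, pH, glucose or temperature, all of which can influence infarction. To explain a 40% reduction, though, I would need a substantial, sustained and protective difference. Surgery is common to both randomised groups, and dosing falls at about the time of reperfusion, when both are being handled for suture withdrawal. A small nasal volume should disturb breathing only briefly, and hypoxia or stress hyperglycaemia would tend to enlarge infarcts. I think this is an unlikely explanation unless treated rats are kept anaesthetised appreciably longer.

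Finally, I follow the readout. Tetrazolium turns red where dehydrogenases remain active, and at two days it outlines established infarction well. Oedema correction stops reduced swelling from passing as saved tissue, and the better deficit scores provide support that does not depend on the stain. Injury might still progress later, so the result applies to this time point.

I would conclude that intranasal C-phycocyanin at 134 μg/kg, given 1 h after occlusion, reduced infarct size by about 40% and improved neurological scores at two days in these male rats. That is reasonable evidence of early protection in this model. It does not establish direct action on neurons, lasting benefit or efficacy with later dosing. A follow-up with a nasal vehicle group, physiological monitoring and longer survival would strengthen and extend it.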